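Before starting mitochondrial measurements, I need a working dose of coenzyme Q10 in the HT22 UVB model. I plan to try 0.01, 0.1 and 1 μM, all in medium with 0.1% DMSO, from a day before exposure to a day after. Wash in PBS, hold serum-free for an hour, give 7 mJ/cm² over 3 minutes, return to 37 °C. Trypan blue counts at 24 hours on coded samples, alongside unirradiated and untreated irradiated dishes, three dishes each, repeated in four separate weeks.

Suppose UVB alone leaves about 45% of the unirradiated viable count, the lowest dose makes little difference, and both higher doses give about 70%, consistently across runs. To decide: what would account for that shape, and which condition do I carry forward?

Carry forward 0.1 μM. The shape fits partial protection that appears between 0.01 and 0.1 μM and then levels off, and 0.1 μM is the lowest tested dose that gives the full benefit.

Going from 45% to 70% recovers a little under half of the viable cells lost to UVB. A ceiling is reasonable: coenzyme Q10 can limit membrane oxidation and support electron transport, but UVB also damages DNA directly, which an antioxidant would not prevent. Uptake of such a poorly soluble compound may also level off. The counts don't separate these explanations, but neither gives a reason to use ten times more.

Could the DMSO be doing the protecting? At 0.1% it is about 14 mM, and it does scavenge radicals. However, all three doses contain the same amount, and the 0.01 μM dishes look much like those given UVB alone. If the solvent produced the rescue, they would also be near 70%. The step up therefore follows the coenzyme Q10, and its consistency in coded counts across four separate weeks makes it a sound basis for choosing a dose.

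For the mitochondrial measurements, use 0.1 μM in 0.1% DMSO from a day before exposure to a day after, keeping the same wash, serum-free hour and 7 mJ/cm² exposure.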